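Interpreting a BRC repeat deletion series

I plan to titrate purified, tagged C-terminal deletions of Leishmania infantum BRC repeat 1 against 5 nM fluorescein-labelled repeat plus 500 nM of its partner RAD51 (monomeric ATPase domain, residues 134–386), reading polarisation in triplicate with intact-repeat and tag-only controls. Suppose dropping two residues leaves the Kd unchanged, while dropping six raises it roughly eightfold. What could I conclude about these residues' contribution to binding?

Once diluted into the well, each repeat is a largely flexible chain that repeatedly docks on RAD51, folds against it and leaves, competing with the probe. At these concentrations, exchange should settle within minutes. The monomeric domain cannot hide its binding site by oligomerising during the wait, so the reading should reflect the intended equilibrium.

The repeat never meets RAD51's missing N-terminal region, which raises the possibility of lost contacts. However, BRC repeats bind principally to the ATPase domain, and every deletion encounters the same surface. Absent contacts cannot create the eightfold difference. They would alter the interpretation only if these particular residues also reached the missing region, which nothing here suggests.

A shortened chain also acquires a new end, which may fray a helix or change local charge. That could account for part of the loss, so it limits claims about mechanism, although it remains a contribution to affinity.

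The last two residues therefore make no detectable net contribution, while the preceding four, collectively, strengthen binding to this domain by about 1.2 kcal/mol (RT ln 8 at 25 °C). They are helpful but not essential. Single substitutions would identify which matter, and structural evidence would distinguish direct contact from stabilisation of the bound conformation.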